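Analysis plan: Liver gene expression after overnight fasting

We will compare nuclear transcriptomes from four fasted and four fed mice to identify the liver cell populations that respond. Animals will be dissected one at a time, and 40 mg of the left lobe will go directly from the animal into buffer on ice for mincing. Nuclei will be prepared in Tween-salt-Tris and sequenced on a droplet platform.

Isolation will follow the standard protocol. Detergent can overtreat fragile digestive tissue that has been frozen, because thawing in buffer releases the nuclei and leaves them exposed. These samples pass straight from animal to buffer, so that release will not occur and the cell membranes still need to be lysed.

We will therefore mince for five to ten minutes in buffer containing 0.03% Tween-20, filter, wash, and pellet at 500 g for five minutes at 4°C. The exact mincing time will be fixed beforehand on spare liver. A stained aliquot of each suspension will be inspected for intact, free nuclei and counted before loading. Fasted and fed animals will be processed in alternating order.

After sequencing, we will remove empty droplets and doublets, assess ambient RNA, and label clusters using established liver markers. Counts will be aggregated per mouse and cell population. Fasting effects will be tested with a negative binomial model, treating the mouse as the experimental unit and controlling the false discovery rate at 5%.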